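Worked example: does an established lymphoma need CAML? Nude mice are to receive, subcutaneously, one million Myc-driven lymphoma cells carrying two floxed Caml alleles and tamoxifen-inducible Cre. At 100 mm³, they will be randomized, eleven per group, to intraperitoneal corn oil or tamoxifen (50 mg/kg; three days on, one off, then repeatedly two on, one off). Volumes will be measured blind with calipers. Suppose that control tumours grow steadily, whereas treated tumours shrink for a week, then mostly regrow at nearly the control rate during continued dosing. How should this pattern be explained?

The first thing I would ask is whether the regrowing tumours are still knockouts. Tamoxifen has to reach each cell, activate Cre and bring about deletion of both alleles. A 100 mm³ tumour contains roughly tens of millions of cells, so even 1% escaping leaves hundreds of thousands. With a doubling time of one to two days, those could replace the original mass in roughly one to two weeks. Continued dosing catches cells that were merely missed, but strongly selects for any that have lost or silenced Cre. That fits regrowth at nearly the control rate.

Alternatively, deleted cells might adapt to life without CAML. That is possible, but it requires a bypass that restores almost full growth in most tumours, whereas losing an unneeded recombinase is easy. Fading drug exposure is also unlikely, since tamoxifen and its active metabolites should persist across your one-day gaps.

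You should also consider what else the treatment does. Corn oil is matched between groups, but tamoxifen has its own effects, and activated Cre can damage DNA in lymphoma cells. Either could contribute to the initial shrinkage, and the oil control cannot separate them from CAML loss. Tamoxifen alone is an unlikely cause of marked regression at this dose, but Cre toxicity deserves a tamoxifen-treated, Cre-positive tumour group with wild-type Caml.

The likeliest explanation is that CAML-deleted cells die or stop growing, after which cells retaining functional Caml repopulate the tumour. The relapse therefore does not show that CAML becomes dispensable, and late volumes will understate the dependence. Test deletion and CAML protein in sorted tumour cells during regression and after regrowth, since host stroma contains intact Caml. I expect substantial deletion early, followed by retained floxed alleles and CAML protein in the relapses, often with defective Cre expression.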